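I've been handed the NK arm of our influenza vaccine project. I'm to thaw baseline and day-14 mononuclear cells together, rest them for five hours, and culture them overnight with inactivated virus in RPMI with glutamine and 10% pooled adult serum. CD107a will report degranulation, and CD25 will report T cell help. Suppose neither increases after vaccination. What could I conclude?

I should list what differs between my wells. The cells do, but their surroundings don't, and those surroundings come from people with immune histories of their own. When a common background supplies much of a signal, two samples can score alike while differing in ways that the signal hardly registers.

Adults have met influenza, so the pool will contain IgG that supports CD107a and CD25 at both visits. Meanwhile, I'll have washed away whatever antibody my donors gained. Writing "no NK effect" could therefore miss a real one. Nor could I write "no T cell help". Although CD25 is part of the IL-2 receptor, its induction here depends on IgG and type I interferon, and not detectably on IL-2. Findings differ between labs, so I need to check how my cultures behave.

I'll split one serum lot, pass half through protein G, and confirm roughly 95–98% depletion by influenza ELISA. That should lower both markers and spare IFN-γ, which will be my cellular readout in both media. I'll stratify by cytomegalovirus status, since seropositive donors show little boost.

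For antibody effects, I'll put paired pre- and post-vaccination plasma on the same baseline cells and read CD107a, one vaccine type at a time, without assuming that it must rise.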